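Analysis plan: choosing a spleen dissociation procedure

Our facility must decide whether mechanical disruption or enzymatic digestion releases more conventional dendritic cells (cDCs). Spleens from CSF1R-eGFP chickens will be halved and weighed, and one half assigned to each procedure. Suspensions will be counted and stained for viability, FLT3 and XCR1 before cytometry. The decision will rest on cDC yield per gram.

We will identify cDCs as the FLT3-high XCR1-positive cluster among all live singlets, regardless of green fluorescence. Preselecting eGFP-positive cells would miss roughly a fifth of splenic cDCs, which express little or no reporter despite having just as much surface CSF1R. Yield will equal the cluster's share of live singlets, multiplied by viable cells recovered and divided by tissue mass. We will consult eGFP last, solely to describe the counted cells. Because the size of the nonfluorescent share is uncertain, we will measure it in every preparation.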